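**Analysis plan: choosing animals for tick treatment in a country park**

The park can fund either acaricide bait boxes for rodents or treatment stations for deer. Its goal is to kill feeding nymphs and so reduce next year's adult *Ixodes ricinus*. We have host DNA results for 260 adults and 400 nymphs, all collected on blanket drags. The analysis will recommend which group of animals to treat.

Usually each adult's detected host is counted as its nymphal host, which could wrongly favor whichever animals feed larvae. Larval DNA can persist into adulthood and be detected about equally often, even alone. We will therefore leave adult detections unassigned to stage and retain validated pairs as two meals. Our recommendation will rest on counts of nymphs attached to rodents and deer, weighted by host abundance. Because carryover findings are few, differ among labs and may not apply here, the analyst should check them using adults fed different blood at each earlier stage.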